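The Ucp1-CreERT2 mouse is meant to delete a gene in brown fat and nowhere else. Test RNA from the obvious organs and it seems to succeed. Survey widely with a fluorescent reporter, though, and you find activity in a few cells of the choroid plexus, a brain structure seldom dissected.

OX40-Cre is meant to do the same for activated and regulatory T cells. It also works in healthy epidermis, so a skin defect can pass for an immune one. Neither tool's reputation covers the places left unexamined.

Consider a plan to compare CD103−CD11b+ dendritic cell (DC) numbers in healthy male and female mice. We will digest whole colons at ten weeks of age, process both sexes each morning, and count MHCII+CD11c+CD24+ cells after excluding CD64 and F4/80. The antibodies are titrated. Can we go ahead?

Notice that nothing independent confirms what we are counting. Lineages share markers, and a definition that works in one organ can admit additional cells in another. Our exclusion rule is the Cre line, and the colon holds the unexpected site of action: macrophages with DC markers but no CD64, F4/80, CD88 or CX3CR1. Both counts will be too high, and a sex difference in macrophages could be reported as one in DCs.

So the panel needs two additions. CD14 reveals the mixed fraction, roughly 30% of the CD103−CD11b+ gate, but excluding on it alone would remove true DCs. CD26 tells them apart. Plot the two together for every mouse, assign CD14+CD26− cells to the macrophages, and add CD14−CD26+ to CD14+CD26+ cells for your DC count.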